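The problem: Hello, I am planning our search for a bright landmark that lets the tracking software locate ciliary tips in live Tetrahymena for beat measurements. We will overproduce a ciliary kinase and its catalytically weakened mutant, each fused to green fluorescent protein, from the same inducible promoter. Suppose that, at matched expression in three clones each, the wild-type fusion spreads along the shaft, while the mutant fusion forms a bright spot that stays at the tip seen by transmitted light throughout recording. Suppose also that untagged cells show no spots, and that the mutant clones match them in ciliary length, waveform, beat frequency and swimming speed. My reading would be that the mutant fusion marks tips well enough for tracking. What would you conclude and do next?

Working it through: What I need from this fusion is a point that sits at the end of a normally beating cilium. The belief carrying the most weight is that the spot reports the physical tip, so let me suppose it does not. A weakened kinase might pile up with stalled transport cargo somewhere short of the end, or form an aggregate that drifts along the shaft. The software would then follow something other than the tip. But the spot stays at the tip seen by transmitted light throughout recording, which is an independent check of exactly that possibility. The wandering aggregate does not survive it.

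Could the marker change the movement I want to measure? I know that some ciliary kinases regulate length, and an overproduced, weakened version could compete with the native enzyme. That would be my strongest objection if I had only pictures. Here, though, the mutant clones match untagged cells in length, waveform, beat frequency and swimming speed. Any interference would have to spare all the properties I care about, which leaves it little practical importance.

I also wonder about autofluorescence or an odd transformant. Untagged cells have no spots, and three clones agree, so neither is persuasive. Matched expression makes simple overloading a poor explanation for the difference between the two fusions.

It is still curious that the wild type spreads along the shaft. Perhaps catalysis releases the kinase from a binding site at the tip, and the mutant lingers there. I cannot establish that from these observations, and I would not infer where the native kinase normally works. However, a landmark can be useful even if its accumulation is entirely artificial, so settling the mechanism would not change my choice.

If the results come out as supposed, I am confident that the mutant fusion marks tips well enough for tracking. I would adopt it, keep the induction and imaging conditions already tested, and start the beat measurements.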